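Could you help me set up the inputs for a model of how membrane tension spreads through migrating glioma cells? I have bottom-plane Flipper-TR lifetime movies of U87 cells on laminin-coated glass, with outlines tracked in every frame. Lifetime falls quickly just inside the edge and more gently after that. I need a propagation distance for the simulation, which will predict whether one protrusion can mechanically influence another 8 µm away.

Most people would fit one exponential from the outline inward. That fit would be dominated by the steep drop, and your model could wrongly make neighbouring protrusions independent. Membrane adhered to glass reads roughly 0.25 ns below free membrane, and the slice includes upturned free membrane at the outline. The resulting 1–2 µm rim persists without actin dynamics, so its width does not measure propagation.

Build your input this way instead.

1. Select sectors advancing faster than 0.2 µm/min and bin lifetime inward to at least 10 µm.
2. Image shape-matched cells, preferably on micropatterns, in 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The rim ends where their profile flattens.
3. Subtract the arrested profile from the untreated one at each distance.
4. Give the model the slope and extent of the decline beyond the rim. Expect it to be roughly linear over about 10 µm.

Check that 85 µM CK-666 weakens this gradient. Because lipid composition also affects lifetime, calibrate in U87 cells before converting nanoseconds into tension.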